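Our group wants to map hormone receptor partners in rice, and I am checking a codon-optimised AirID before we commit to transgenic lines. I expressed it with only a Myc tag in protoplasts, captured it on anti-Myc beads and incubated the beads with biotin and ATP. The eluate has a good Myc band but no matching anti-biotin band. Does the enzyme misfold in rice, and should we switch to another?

Don't switch on this evidence. Free AirID, unlike BioID or TurboID, is expected to lack a detectable biotin band even when it works. That expectation rests on few expression systems, so check your rice material directly with a separate target.

1. Incubate fresh AirID beads with biotin, ATP and an unbiotinylated AviTag protein that resolves from the enzyme and antibody chains. Use beads from untransfected protoplasts as the no-enzyme control.
2. Blot the reaction liquid. Substrate labelling above the control shows catalysis, though not yet proximity labelling.
3. Fuse AirID to a bait with an established partner. For an initial test in vitro, allow one hour of binding at 26 °C, then three hours with 500 nM biotin in the presence of ATP.
4. Compare against free AirID, a non-interactor and ideally a binding mutant. Score the partner's band, although the fusion may be labelled too.

If only the AviTag protein is labelled, look into binding, fusion orientation and accessible lysines. If neither target is labelled, replace the biotin and ATP, and then question the enzyme.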